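# Masking the side-chain amine in lysine-like diaryl phosphonates

## What goes wrong with double Boc protection?

Doubly Boc-protected 5-aminopentanal gives 5% or less in the Lewis acid-catalysed Birum-Oleksyszyn condensation with a carbamate and a triaryl phosphite. Use 5-azidopentanal instead. Expect about 60–70% for this step when making diphenyl or bis(4-acetamidophenyl) esters with pent-4-yn-1-yl carbamate.

The Lewis acid may remove one Boc group, but this has not been shown. The aldehyde could instead be impure, degrade another way or need different conditions, so double Boc might still be rescuable.

Phthalimide can work, but on bench experience, expect a risk of phosphonate hydrolysis during hydrazine deprotection.

## How do I run the azide route?

Small organic azides can explode, so work on a small scale behind a shield and never distil them. The following conditions are workable, though not proven best.

1. Heat a precursor such as 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Extract into ether and wash out inorganic azide before any contact with dichloromethane, acid or copper.
2. Oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, warming from 0 °C to room temperature.
3. Condense with the carbamate and phosphite for 16 hours at room temperature. Use catalytic copper(II) triflate in dichloromethane for the diphenyl ester, or boron trifluoride etherate in acetonitrile for the bis(4-acetamidophenyl) ester.
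4. Reduce with polymer-supported triphenylphosphine in THF for 72 hours at room temperature. Provide water to hydrolyse the iminophosphorane, then filter off the resin.

Pilot the reduction before scaling up, confirming that the alkyne and both aryl esters survive.

## Does this apply to other side chains and esters?

The double-Boc ornithine precursor also condenses poorly, at about 5–10%. Boc remains workable for aniline and piperidine side chains, which give roughly 30–50% as diphenyl esters. Expect about 10–40% for anilines with substituted phosphites.

The azide route is not established for ornithine, 4-chlorophenyl esters or larger scales. Copper triflate in dichloromethane serves for diphenyl esters, but suitable conditions for substituted esters vary with the aldehyde as well as the phosphite. For a new pairing, screen boron trifluoride etherate in acetonitrile, copper triflate in THF and bismuth triflate in THF.

## What if I already have the double-Boc aldehyde?

Stir a few milligrams with your Lewis acid and solvent, wash out the catalyst, and compare NMR spectra before and after. If it loses Boc or its aldehyde signal, switch to the azide. If it survives, condense both aldehydes on a small scale under identical conditions and keep the better route. If you cannot check, use the azide.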